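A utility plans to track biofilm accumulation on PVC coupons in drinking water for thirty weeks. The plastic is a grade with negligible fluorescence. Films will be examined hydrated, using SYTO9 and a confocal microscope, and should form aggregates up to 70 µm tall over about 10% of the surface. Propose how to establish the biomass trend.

Model answer: Background is the obvious worry, and although this grade barely fluoresces, dye may stick to it, so stained sterile coupons should be checked. More important is that much of the target is enclosed by other material. Treatments that cannot get past an enclosure make its contents seem scarce. Acid extraction of Staphylococcus aureus, for example, reveals fewer peptides than bead-beating, possibly because the wall is incompletely opened.

Here the aggregates enclose their own cells, and can fluoresce only at the edges, probably through limited dye entry. Despite low height and coverage, biovolume can remain steady through a four- to tenfold increase in cells, falsely implying stability.

The utility should therefore examine orthogonal views of the largest aggregates at each time point. Part of every coupon should be sonicated for about three minutes, scraped and rinsed for flow cytometry and intracellular ATP. Where aggregates are hollow, these assays should supply the trend, with images describing structure.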